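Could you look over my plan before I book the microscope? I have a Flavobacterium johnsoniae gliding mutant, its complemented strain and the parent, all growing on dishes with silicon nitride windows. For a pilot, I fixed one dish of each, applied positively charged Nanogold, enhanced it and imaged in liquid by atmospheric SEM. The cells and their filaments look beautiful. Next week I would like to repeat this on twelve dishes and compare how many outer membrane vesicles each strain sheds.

Add a membrane counterstain before you scale up. Enhanced gold can outline cells beautifully while leaving vesicles indistinct, probably because such small objects collect too little metal. Your strains could look alike even if they differ.

Allow two days and use a fume hood. After fixation, labeling and enhancement, rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Apply the following at room temperature unless stated, washing with distilled water after each.

1. Stain for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer.
2. Add filtered 1% thiocarbohydrazide for 20 minutes.
3. Add 2% aqueous osmium tetroxide for 30 minutes.
4. Leave in 2% aqueous uranyl acetate overnight at 4 °C.
5. Finish with 0.4% lead citrate for 2 minutes.

Image at 30 kV in about 10 mg/mL glucose, reporting vesicles per cell and per 100 µm². The fraction still missed is unknown, so confirm that purified vesicles show up before believing a low count. Stain a medium-only dish to recognize precipitates.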